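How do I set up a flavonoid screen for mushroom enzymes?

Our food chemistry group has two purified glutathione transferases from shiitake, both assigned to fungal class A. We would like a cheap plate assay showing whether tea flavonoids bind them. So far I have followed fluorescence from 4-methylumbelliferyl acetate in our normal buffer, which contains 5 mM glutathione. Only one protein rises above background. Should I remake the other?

Your fluorescence comes from spontaneous hydrolysis, cleavage by glutathione itself, and enzyme turnover. In fungal class A, that turnover can proceed slowly without glutathione, which boosts certain isoforms and shuts others down. Your buffer could therefore be hiding a healthy protein. The evidence comes from just two fungal species, so check it in shiitake.

Before remaking anything, run both proteins with and without 5 mM glutathione, alongside separate enzyme-free blanks. Start with 200 µM ester and a full 2 µM protein in 30 mM Tris-HCl, pH 8.0. Collect readings each minute for an hour at 355 nm excitation and 460 nm emission. Clearly exceeding the appropriate blank slope in either buffer qualifies a protein. A mock purification will expose contaminating esterase, and product in excess of protein confirms turnover.

If the glutathione-free reaction works, add your flavonoids to that version and look for slower cleavage. Vary both ester and flavonoid to fit inhibition constants. Also spike product standards with each flavonoid, because quenching can resemble binding.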